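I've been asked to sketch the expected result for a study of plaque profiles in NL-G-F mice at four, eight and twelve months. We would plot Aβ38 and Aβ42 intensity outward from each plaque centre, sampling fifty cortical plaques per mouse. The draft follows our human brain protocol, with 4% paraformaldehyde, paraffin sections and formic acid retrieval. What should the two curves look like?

The method is being borrowed from one material for another, and its record in the first says little about what it preserves in the second. Something laid down fast may be less securely fixed than something that has matured for years. A harsh step could then disperse its looser ingredients, creating a gradient that looks like natural layering.

For these mice I know the appearance, even though that explanation is unproven. I expect a central Aβ42 peak with a broad, hazy shoulder of Aβ38. I can't predict its width, or how it changes with age. We'd be tempted to say that Aβ38 naturally spreads in a loose cloud far beyond the core, or that mice build looser plaques than patients do. Yet the haze depends on fixation, and Bouin's or Davidson's fluid gives solid plaques.

Swapping the acid for citrate autoclaving won't rescue the draft, since Aβ38 still looks diffuse and Aβ42 barely shows. I'll change the fixative instead. Brains will go from PBS perfusion directly into Davidson's for one day, made from 37% formaldehyde, 95% ethanol, glacial acetic acid and water at 2:3:1:3. Retrieval will be four minutes in 98% formic acid. At each age, a few mice will have one hemisphere in paraformaldehyde, imaged at the same settings, and I won't interpret any shoulder as biology if it changes with fixative.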